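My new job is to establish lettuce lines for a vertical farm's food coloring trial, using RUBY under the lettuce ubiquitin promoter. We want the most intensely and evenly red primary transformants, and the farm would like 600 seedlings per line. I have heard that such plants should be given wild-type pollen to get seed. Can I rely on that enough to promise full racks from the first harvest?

Left to self, these plants will give me about 50 seeds at best and sometimes none, however healthy they look. Wiping wild-type pollen onto their stigmas does produce seed, but I can't assume it will beat selfing, much less fill racks.

I'll cross them from first bloom and hold on to patchy lines. On a few red and green plants, I'll tag about ten crossed and ten selfed heads each and count filled seed two to three weeks later. I'm budgeting a multiplication generation and will quote numbers after counting.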